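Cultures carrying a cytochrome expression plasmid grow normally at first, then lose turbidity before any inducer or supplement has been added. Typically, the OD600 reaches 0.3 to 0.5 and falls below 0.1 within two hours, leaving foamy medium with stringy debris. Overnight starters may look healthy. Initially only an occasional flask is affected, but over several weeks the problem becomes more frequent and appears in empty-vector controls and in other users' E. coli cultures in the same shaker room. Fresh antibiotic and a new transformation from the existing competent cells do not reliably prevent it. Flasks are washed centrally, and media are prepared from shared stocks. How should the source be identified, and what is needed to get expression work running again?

This is almost certainly bacteriophage contamination, possibly T1-like, which survives drying and spreads in aerosols.

1. Pause cultures throughout the room. Save a sample, then autoclave affected flasks unopened, before central washing.
2. Spot dilutions of filtered lysate on a soft-agar lawn of independently sourced cells. Individual plaques confirm phage.
3. Test media stocks, water, competent-cell supernatants, flask rinses and shaker swabs likewise, enriching negatives overnight with host cells.
4. Clean shakers, benches and pipettes with fresh 10% bleach or Virkon where compatible, then rinse. Bake glassware at 180 °C for two hours, and discard shared solutions and competent cells.
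5. Restart elsewhere with new fhuA (tonA) cells, testing them against your lysate because other phages use different receptors. Plasmid preps can carry phage, so test those too.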